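When every discrepancy is scored as an event, ordinary material can supply more events than biology does.

In developing mouse cortex, fluorescent presynaptic spots move within minutes. Someone matching daily photographs records each relocated spot as one loss and one gain, and so overestimates turnover, although nothing was created or destroyed.

Crystallographers detect bound compounds as departures from an average density map. An enzyme lacking its cofactor can have loops that vary between crystals, flooding the screen with false binding events. Crystals given only solvent expose this background.

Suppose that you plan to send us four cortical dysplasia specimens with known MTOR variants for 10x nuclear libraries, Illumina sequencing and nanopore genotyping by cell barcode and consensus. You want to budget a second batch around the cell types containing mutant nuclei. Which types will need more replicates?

Your plan likewise accepts each apparent exception without corroboration. Non-carrier nuclei are the unchanged spots or empty crystals, although the errors differ: here PCR chimeras and tag errors are suspected. Even consensus calls can give severalfold too many mutants, so you could pay to replicate populations that lack the variant.

Before booking, ask us for a strict call set, in which every barcode and molecular identifier (UMI) pair also occurs among your Illumina MTOR reads. Choose carrier types from that set, leaving sparsely genotyped ones unresolved. Use the permissive calls only for expression comparisons within carrier types. Labs disagree about microglia, so if mutant ones remain, budget for DNA genotyping before excluding them.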